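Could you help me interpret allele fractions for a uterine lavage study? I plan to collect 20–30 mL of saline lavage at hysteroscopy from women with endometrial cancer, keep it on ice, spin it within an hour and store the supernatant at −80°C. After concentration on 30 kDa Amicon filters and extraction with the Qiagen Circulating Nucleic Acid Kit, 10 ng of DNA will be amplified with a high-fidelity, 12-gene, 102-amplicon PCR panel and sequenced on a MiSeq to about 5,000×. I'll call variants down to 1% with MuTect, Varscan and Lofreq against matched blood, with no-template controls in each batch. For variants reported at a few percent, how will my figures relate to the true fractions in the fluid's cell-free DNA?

Your figures should track the true fractions reasonably well, with mostly random scatter. A reported 3% will usually mean roughly 2–4%.

Molecule counts largely set that precision. Ten nanograms holds about 3,000 haploid genomes, so a 3% variant starts as about 90 copies and yields about 150 reads at 5,000×. Together, these sampling steps give a relative standard deviation of roughly 13%, somewhat more if fragmentation leaves fewer templates spanning the amplicon. Calls near 1% will be noisier, and some will fall below your cutoff.

Could processing create variants at this level? Filtration and column extraction are gentle and recover mutant and normal alleles essentially alike. A damaged base or first-cycle polymerase error affects one of roughly 6,000 strands, or about 0.02%, and later errors count for less. Reaching a few percent would take the same change in around a hundred or more starting strands, which is implausible with cold, unfixed DNA and a high-fidelity enzyme.

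You can therefore report these values as estimates of the fluid's cell-free allele fractions.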